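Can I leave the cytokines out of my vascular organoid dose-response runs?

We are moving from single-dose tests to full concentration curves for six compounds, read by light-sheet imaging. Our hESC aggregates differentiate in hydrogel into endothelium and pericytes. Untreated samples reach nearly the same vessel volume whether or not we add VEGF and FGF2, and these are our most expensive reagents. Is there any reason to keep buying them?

Best answer: Yes. Run each curve twice, once in basal medium and once with VEGF at 50 ng/mL and FGF2 at 20 ng/mL.

Equal volumes do not mean the vessels arose the same way. Without supplements, networks begin within the aggregates, whereas supplements encourage early sprouts into the gel. Drug sensitivity can change too. Notch inhibition with DAPT, for instance, can prevent vessels in supplemented medium while merely making them thinner and shorter in basal medium. BMP inhibition tends to hurt basal cultures more. Better optics cannot reveal a response in a condition you never cultured, and a compromise VEGF dose cannot be trusted to capture both.

Split each batch between the media, normalize each curve to its own vehicle, and count activity in either. Inspect the stacks for sheets and rounded cells, which add volume without being vessels. Test the compound-by-medium interaction over independent differentiations before claiming that curves differ.

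The evidence is thin and concerns single doses, so pilot 20 µM DAPT in both media and check for extra sprouting with supplements around day 6.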